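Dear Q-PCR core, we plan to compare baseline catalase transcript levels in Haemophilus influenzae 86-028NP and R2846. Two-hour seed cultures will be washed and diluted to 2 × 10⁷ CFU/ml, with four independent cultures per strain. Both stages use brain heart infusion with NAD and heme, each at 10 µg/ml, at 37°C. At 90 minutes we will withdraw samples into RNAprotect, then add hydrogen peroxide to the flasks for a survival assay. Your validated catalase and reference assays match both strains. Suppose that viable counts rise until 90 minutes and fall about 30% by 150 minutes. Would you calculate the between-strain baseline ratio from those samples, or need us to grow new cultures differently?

The measurement is catalase RNA relative to a reference at the moment of withdrawal, and the claim is that this represents each strain in unstressed growth. The feature most likely to alarm a reader is the fall in viable counts. In an untreated culture, a decline that early would suggest that the cells were already in trouble at sampling. Here, however, peroxide goes into the flasks at 90 minutes, and a 30% loss over the following hour is an unremarkable response to it. The RNA samples have already been removed and stabilised, so that later killing cannot reach them.

Growth phase deserves a look because catalase expression changes with it. Starting at 2 × 10⁷ CFU/ml, even three doublings would give only 1.6 × 10⁸, well below what supplemented brain heart infusion normally supports. Counts are rising up to sampling, and nothing suggests that either strain is approaching stationary phase. Carryover from the seed is also unconvincing, since it is a young culture in the same medium, and 90 minutes allows many transcript lifetimes for any response to washing to fade.

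Heme limitation could alter oxidative stress regulation differently in the two strains, but both heme and NAD are amply supplied at both stages. Sequence differences could masquerade as expression differences through unequal amplification, but the validated assays match both strains. Four independent cultures per strain supply the biological replication needed to put an interval around the ratio.

I would calculate the baseline ratio from these samples, using reference-normalised values and reporting a confidence interval from the four cultures per strain. I am confident that the later decline does not compromise RNA collected before peroxide was added. You do not need new cultures.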